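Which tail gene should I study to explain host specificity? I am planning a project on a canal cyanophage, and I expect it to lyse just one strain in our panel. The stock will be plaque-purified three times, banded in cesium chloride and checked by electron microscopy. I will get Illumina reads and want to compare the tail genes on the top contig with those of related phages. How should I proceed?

Your reads will come from whatever DNA the preparation holds, while the lysis results will come from the whole stock. The top contig need not be the phage doing the lysing. Two dissimilar genomes can survive your purification steps and show one particle form, and a mixture can reportedly have a narrow host range too.

Sequence nuclease-treated, purified particles from the assay stock. Assemble all clean reads de novo, inspect every viral contig, and count complete genomes with their own terminase and structural genes. Map back to check for unexplained viral reads and consistently mixed bases.

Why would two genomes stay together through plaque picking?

Nobody knows. It is known from just one cyanophage stock, where both genomes carry predicted lysogeny genes, so similar life cycles might contribute. A host prophage is another possibility, though its apparent absence from other stocks on that host argues against it.

If you find several genomes, run genome-specific PCR on single-plaque lysates and uninfected host. Link tail genes to the specificity only once your assay stock proves single.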